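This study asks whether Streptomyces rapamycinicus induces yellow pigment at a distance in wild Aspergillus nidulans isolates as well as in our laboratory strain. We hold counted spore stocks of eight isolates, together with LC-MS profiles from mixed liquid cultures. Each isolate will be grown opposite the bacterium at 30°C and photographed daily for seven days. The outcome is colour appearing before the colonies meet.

Only sparse mycelium will be scored. Uniform nutrient agar, including minimal medium, produces dense growth that can make a responsive isolate look negative, possibly through a lower inducer dose per cell. Each partner will therefore grow from a separate 15 mm nutrient plug set in agar with no added carbon or nitrogen. A positive requires yellowing toward the bacterium, with the far side and fungus-only controls uncoloured. Weak responders will be retested at lower density. Because the supporting evidence is qualitative, we will check the layout with our laboratory strain first.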